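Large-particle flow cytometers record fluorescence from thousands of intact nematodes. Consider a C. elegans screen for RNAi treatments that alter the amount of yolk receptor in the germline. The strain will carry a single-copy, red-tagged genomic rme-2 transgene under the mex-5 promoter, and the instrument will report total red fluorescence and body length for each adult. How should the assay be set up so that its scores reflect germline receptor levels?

The usual approach assigns all fluorescence above background to the tissue named by the promoter, but this construct can also give signal in the intestine. A cytometer adds the two together, so a change in the gut could score as a germline hit. Subtracting an untagged strain corrects for autofluorescence while leaving any intestinal tag in the total.

Validate the strain under a microscope first. Image whole transgenic and untagged adults of equal age, using identical settings in red and one other channel. Inspect intestinal cells away from the gonad. A clear excess restricted to red shows that the tag is present, whereas the same brightness and pattern in both strains indicates autofluorescence.

If the tag is present, the first remedy to try is cDNA with synthetic introns at the same locus. It may fail, since the promoter or site could be responsible, so repeat the imaging and confirm that the new line rescues the mutant.

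Screen by total fluorescence with a line whose gut matches controls. Otherwise, measure the gonad directly in images.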